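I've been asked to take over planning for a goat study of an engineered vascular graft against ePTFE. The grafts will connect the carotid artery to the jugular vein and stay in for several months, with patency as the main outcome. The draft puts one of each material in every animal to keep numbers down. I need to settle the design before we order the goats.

What will drain the head if both veins narrow? Either material can cause outflow stenosis within about four weeks, so this draft risks losing goats to brain edema. I'll switch to one graft each, randomize material and side, and preserve the other jugular, even though that takes more animals.

The evidence is thin and labs differ, so I'll check for myself with weekly ultrasound of both veins. If both ever look tight, the brain comes before patency, and I'll get the vet promptly even if the graft is flowing well.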